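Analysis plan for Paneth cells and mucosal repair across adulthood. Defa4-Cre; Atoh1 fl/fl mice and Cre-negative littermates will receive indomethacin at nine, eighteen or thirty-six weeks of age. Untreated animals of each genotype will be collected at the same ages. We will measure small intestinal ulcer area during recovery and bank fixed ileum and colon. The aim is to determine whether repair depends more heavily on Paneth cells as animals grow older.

Rationale. A genotype-by-age interaction would answer our question only if mutants lacked the same cells at every age. This cross is expected to progress from Paneth loss to broad small intestinal secretory loss, with the colon spared. We will therefore establish cell composition at each age before analysing ulcers.

Predictions. The driver nominally targets Paneth cells, whereas Paneth, goblet and enteroendocrine cells all require Atoh1. All three will be considered at risk in the small intestine. We expect selective loss at nine weeks and an enterocyte-dominated ileum at thirty-six weeks, and make no prediction for eighteen. Colon should keep its colonocytes, goblet, enteroendocrine and tuft cells and, as usual, have no Paneth cells.

Validation. Sections will be stained for MUC2, chromogranin A, DCLK1 and lysozyme. Each animal's colon will verify the first three stains, and control ileum will verify lysozyme. A blinded reader will count positive cells per crypt-villus unit, giving one mean per mouse. For each marker and age, we will report the mutant-to-control ratio with its confidence interval. Untreated animals will locate the transition, because injury can alter counts. Tuft cells will be reported separately, since they can develop in the ileum without Atoh1.

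Interpretation. Ulcer area will be compared between genotypes within each age. Paneth-specific conclusions will be restricted to young groups with demonstrably preserved goblet and enteroendocrine counts. Groups with wider depletion will be described as having small intestinal secretory deficiency, with colonic sparing confirmed by staining. Poorer healing in those groups will not be taken as growing reliance on Paneth cells.

Corroboration. Paneth-specific findings will be retested using Cre-activated diphtheria toxin A ablation, which removes recombined cells and should not leave mutant clones.

Limitations. Support for the progression is limited and qualitative, and comes from a TNF-overexpressing background. Its onset and completeness in our mice are unknown, so our own counts will decide the classification.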